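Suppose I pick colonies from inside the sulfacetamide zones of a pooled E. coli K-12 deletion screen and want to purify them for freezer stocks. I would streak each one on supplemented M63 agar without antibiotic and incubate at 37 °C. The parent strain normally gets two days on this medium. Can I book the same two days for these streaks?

**Best answer:** Yes, two days is fine. Sulfonamide-resistant E. coli mutants are slow to form colonies inside an inhibition zone on minimal agar, which is why those screening plates get a week. Your purification plates contain no drug, and without it these mutants grow at the normal speed.

Streak the parent alongside them, incubate for your usual two days, and pick a well-separated colony from each streak. Grow those up and freeze them on the schedule you would use for any other strain.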